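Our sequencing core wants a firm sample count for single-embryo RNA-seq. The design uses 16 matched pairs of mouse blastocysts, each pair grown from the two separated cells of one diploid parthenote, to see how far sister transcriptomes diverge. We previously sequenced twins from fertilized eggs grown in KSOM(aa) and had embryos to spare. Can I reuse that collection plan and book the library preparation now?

Hold the booking until you know you can grow the pairs. Your earlier twins were fertilized. Halves of parthenotes may mostly fail in the same KSOM(aa), even when whole parthenotes thrive in it, and this loss comes before any choice of readout matters.

Make SAGE 1-Step your first candidate and try another single-step human IVF medium, such as Global, beside it. No brand is an established winner. Share each activation batch between them until each has roughly 25 split parthenotes. Run whole parthenotes and, ideally, fertilized twins as controls, but choose the medium by q, the proportion of surviving parthenote pairs with two blastocysts at 72 hours.

The oocyte requirement is 16/(a × s × q × r), with a the diploid 2-cell rate, s the proportion of pairs surviving separation, and r the proportion for which both libraries are usable. Enter a lower confidence limit for q.

Keep one medium throughout the main experiment, since culture affects expression. The warning rests on a single laboratory's homemade KSOM(aa), which is another reason to measure your own yield.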